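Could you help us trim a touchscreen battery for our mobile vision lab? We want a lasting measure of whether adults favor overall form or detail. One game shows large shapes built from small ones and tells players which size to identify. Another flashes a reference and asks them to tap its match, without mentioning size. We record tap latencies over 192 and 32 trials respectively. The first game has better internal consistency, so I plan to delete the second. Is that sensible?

Keep the second game until you have seen people twice, because internal consistency and repeatability can put these games in opposite orders. Telling players where to attend tends to produce a bias that is consistent that day but retests at just 0.3-0.4. Uninstructed matching can reach about 0.7, latency scores included. That figure has limited support and needs checking on your touchscreens.

1. Mix the 32 single-answer matching trials with 32 free choices between a global and a local match.
2. Run both games twice, a week apart. Score median correct local minus global latency, leaving out the free choices.
3. Calculate retest r and each visit's split-half h, resampling participants for intervals.
4. Convert each h to reliability with 2h/(1+h), then estimate stability as r/√(reliability₁ × reliability₂).

Do not treat matching's corrected value as its maximum retest, since each half leaves at most eight taps per median. If its retest equals or beats its weak split-half, lengthen it. If the first game has low stability, extra trials will not rescue it.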